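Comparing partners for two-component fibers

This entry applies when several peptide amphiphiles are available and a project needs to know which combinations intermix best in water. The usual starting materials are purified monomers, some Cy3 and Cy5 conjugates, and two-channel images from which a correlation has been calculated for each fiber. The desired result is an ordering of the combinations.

1. Image every combination in both dye orientations. Orientation can affect the correlation's mean and distribution despite 5 mol% labeling distant from the β-sheet segment, so one convention does not guarantee a fair comparison.

2. Examine the orientations separately, because pooling may preserve bias. Reject an image-based order if it changes with orientation, or if orientation matters about as much as partner identity.

3. Titrate unlabeled samples to their circular dichroism plateau near 220 nm, because remaining micelles would distort the next two measurements.

4. Evaluate θmix − [xθA + (1 − x)θB] across mole fractions x of A at one total concentration. Segregated components should give additive signals, so values outside replicate error suggest mixing. Zero is uninformative when the pure signals θA and θB are similar.

5. Dilute unlabeled equimolar and pure fibers 100-fold into D2O, verify that they remain assembled, and monitor each monomer by mass spectrometry over minutes to days. Intermixed monomers share an environment, so their exchange kinetics draw together.

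6. Report the order supported by both steps 4 and 5. Keep it qualitative, as neither determines block length.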